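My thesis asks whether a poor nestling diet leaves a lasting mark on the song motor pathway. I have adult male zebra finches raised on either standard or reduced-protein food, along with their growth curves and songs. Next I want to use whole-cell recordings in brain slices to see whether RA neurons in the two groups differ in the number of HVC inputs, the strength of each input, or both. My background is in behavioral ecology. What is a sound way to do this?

A maximal evoked current adds up only those axons that remain continuous between the stimulation site and the neuron. It therefore reflects your dissection as well as the bird. Straight parasagittal slices look sensible because HVC and RA are similarly far from the midline, but that says little about the route between them. Cutting obliquely can retain more of the connection.

Start by preparing a block with a 26° incline. Separate the hemispheres and stick each on the incline by its medial surface, so that its dorsal edge points downhill. Section at 300 µm, then pick the slice with the most HVC fibers entering the broadest part of RA, normally more than 600 µm wide.

Treat that angle as provisional, since the reported benefit has not been quantified. Use some colony males to compare an inclined hemisphere with its flat-cut partner, keeping solutions and temperature the same. You have saved more axons if maximal currents rise and single-fiber currents hold steady. If they do not rise, verify the orientation and explore angles on either side. Once you have chosen, use that mounting for both diets, because uneven fiber loss would look like a nutritional effect.

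For the recordings, block fast inhibition, hold at −70 mV, and stimulate the tract about 1 mm dorsal to RA. Turn the intensity down until 25–75% of pulses evoke nothing. The average of the remaining responses estimates the strength of one input. Then turn it up to a plateau, and confirm that a threefold stronger pulse adds no current.

Calculate inputs per cell as maximal current divided by the mean single-fiber current for that diet group, with ages matched. As a cross-check, take the single-fiber to maximal ratio within each cell, average those ratios, and invert the average. Both estimates assume that inputs sum linearly, and even your best slices will miss some.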